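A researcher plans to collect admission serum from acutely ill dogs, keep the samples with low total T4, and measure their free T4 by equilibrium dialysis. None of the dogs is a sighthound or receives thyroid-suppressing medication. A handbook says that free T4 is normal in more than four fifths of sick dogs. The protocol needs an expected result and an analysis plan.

**What proportion of normal results should the protocol predict?**

Without local data, it should state a range of roughly 40% to 97%. The handbook's figure is lifted by dogs with normal total T4, whose free T4 is nearly always normal, and this design leaves those dogs out. The range rests on thin, conflicting evidence and may not cover mild illness.

**How can the researcher find out what applies locally?**

She should request the laboratory's results for comparably sick euthyroid dogs with low total T4, obtained with the same kit and reference interval. Identical sera can be classified very differently under different measurement conditions, and the cause has not been isolated. She should therefore pilot some samples, then keep to one laboratory and one thaw.

**Should dogs with both hormones low be removed as hypothyroid?**

No. Illness alone can lower both, and removing these dogs would inflate the normal proportion. She should repeat the panel after recovery, two to four weeks after discharge. She can then analyse one admission sample per confirmed euthyroid dog and give an exact binomial interval.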